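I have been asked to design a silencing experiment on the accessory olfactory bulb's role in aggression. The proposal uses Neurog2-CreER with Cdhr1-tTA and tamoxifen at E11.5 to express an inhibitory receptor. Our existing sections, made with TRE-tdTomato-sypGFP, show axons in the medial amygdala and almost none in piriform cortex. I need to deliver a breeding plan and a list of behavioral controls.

My design depends on sparing main bulb mitral cells, but this reporter barely shows their axons even when they are tagged. I could silence both pathways and blame only one. Before breeding behavioral cohorts, I will induce at E12.5, when mitral tagging peaks. If piriform cortex still looks empty, our sections cannot exclude mitral cells. I will also repeat E11.5 with ROSA26-TRE-mGFP, keeping drivers and dose fixed. If piriform axons trace back to labeled mitral cells, as I expect, I need more selective targeting before attributing any behavior to the accessory bulb.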